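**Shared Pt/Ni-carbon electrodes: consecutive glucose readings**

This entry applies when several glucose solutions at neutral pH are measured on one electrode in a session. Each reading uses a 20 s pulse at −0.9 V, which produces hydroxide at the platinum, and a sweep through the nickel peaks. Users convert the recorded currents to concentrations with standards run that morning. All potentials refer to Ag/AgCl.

1. After each sweep, apply −0.2 V for 60 s without stirring. This limits downward drift, probably by releasing gluconate from nickel.
2. Do not substitute an oxidizing hold. That suits platinum, whereas this electrode deteriorates faster even at 0 to +0.2 V.
3. Change solutions and pulse only afterward, because −0.9 V alone does not preserve the response.
4. Verify the setting, which is only lightly tested. Repeat the top standard on separate electrodes with nearby holds or none, and choose the most stable raw currents.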